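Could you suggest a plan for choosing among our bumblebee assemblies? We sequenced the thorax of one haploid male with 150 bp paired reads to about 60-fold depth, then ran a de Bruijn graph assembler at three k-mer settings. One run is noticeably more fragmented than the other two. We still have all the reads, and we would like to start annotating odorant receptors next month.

You can choose on the usual grounds of contiguity, completeness and read support.

A fragmented run deserves extra suspicion when it comes from a diploid with roughly 1% heterozygosity or more. There, the two alleles can emerge as separate short contigs, inflating the assembly and imitating extra genes. Your DNA came from one haploid male, so there is no second allele to separate. Comparing apparent heterozygosity among runs would tell you nothing about allele splitting.

1. Estimate genome size from the reads' k-mer spectrum, and see that the assembly totals are reasonable.
2. Screen for microbial and other foreign contigs.
3. Compare N50 and BUSCO completeness, using the same minimum contig length throughout.
4. Map the reads back, and take the most contiguous, complete assembly with even depth and consistent read pairs.
5. Mask repeats and annotate with transcript or protein evidence.

Odorant receptors often lie in tandem arrays, so curate those models by hand as you normally would. The poorer run probably had a k-mer size less suited to your coverage or repeats, and you can set it aside.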